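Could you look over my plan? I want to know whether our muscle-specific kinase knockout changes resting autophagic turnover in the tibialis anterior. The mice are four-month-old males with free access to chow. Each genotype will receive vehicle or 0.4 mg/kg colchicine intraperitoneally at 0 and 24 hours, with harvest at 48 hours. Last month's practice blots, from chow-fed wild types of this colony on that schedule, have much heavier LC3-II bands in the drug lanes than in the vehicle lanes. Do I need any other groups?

Your four groups are enough. Extra arms become necessary when colchicine fails to raise LC3-II in fed wild types, because a genotype difference can then go unseen. The drug usually works in fed mice, but laboratories have had mixed results, so each colony needs checking. After a failed check, or for a question about induced flux, you would add approved groups fasted during treatment. You would keep the dose, since 0.6 mg/kg can be lethal.

Your practice blots already provide that check, and you are asking about basal flux. Go ahead with everyone on chow.

1. Set group sizes from the variance in the practice samples. Five mice per group will detect only a large effect.
2. Inject and harvest as planned.
3. Run both genotypes on the same blots, normalize LC3-II to a loading control, and confirm that the wild-type rise appears again.
4. Calculate each genotype's flux as its colchicine mean minus its vehicle mean.
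5. Test the genotype-by-colchicine interaction, and interpret a difference as altered basal flux.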